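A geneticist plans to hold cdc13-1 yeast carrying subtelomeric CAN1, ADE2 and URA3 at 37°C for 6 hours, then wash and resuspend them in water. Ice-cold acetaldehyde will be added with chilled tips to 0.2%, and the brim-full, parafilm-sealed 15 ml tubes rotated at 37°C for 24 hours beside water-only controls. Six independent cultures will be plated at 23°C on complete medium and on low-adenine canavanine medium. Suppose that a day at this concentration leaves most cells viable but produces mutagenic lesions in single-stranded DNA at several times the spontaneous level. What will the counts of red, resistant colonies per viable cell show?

Let's follow the acetaldehyde first. It boils near 20°C, so we might worry about losing it at 37°C. But chilling protects the transfer, and once diluted it strongly favours water over air. A brim-full tube has so little headspace that, roughly, well under 1% can sit there. Parafilm is imperfect, but erasing the effect would require most of the dose to escape around the closure, which is unlikely in a capped tube.

Next we follow the DNA. At 37°C the telomeres uncap, resection exposes the reporters as single strands, and the cells arrest. Keeping them at 37°C in water maintains the uncapping, and excision repair has no complementary strand to work from. On plating at 23°C, resynthesis copies across the lesions, and translesion polymerases fix some as mutations. We could lose damaged cells here, but with most surviving, death would have to be strongly selective for would-be mutants to cancel a severalfold increase.

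Finally we reach the colony. Resistance requires loss of CAN1 and redness requires loss of ADE2, so we count only double mutants. These are rarer, but both genes lie in the same exposed stretch, making paired hits recoverable if we plate enough cells.

We should therefore see clearly more red, resistant colonies per viable cell with acetaldehyde than with water, by severalfold or more. Because two hits are needed, the increase could approach the square of the per-gene increase, so we shouldn't read it directly as the fold change in lesions.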